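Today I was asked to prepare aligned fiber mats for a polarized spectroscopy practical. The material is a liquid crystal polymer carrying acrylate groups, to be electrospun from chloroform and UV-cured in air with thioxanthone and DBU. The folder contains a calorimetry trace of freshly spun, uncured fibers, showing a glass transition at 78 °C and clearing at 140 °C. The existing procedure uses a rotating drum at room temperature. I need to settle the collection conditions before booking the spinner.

My first question is what holds these fibers in shape once they land. With oligomers whose glass transition lies below room temperature, only crosslinking does. Oxygen slows that reaction, and meanwhile the strands merge and their mesogens relax. For that kind of material I would start with a drum near 50 °C, since earlier gelation can apparently more than repay the extra flow.

Here, though, the glass transition is 78 °C. It was measured on fresh, uncured fibers, so it already reflects the additives in the formulation. These fibers will sit on the drum as a glass, roughly fifty degrees below softening. Their shape and whatever orientation the jet gave them will hold even if curing is slow. There is no race against flow, and so I have no reason to add a heater.

I will follow the existing procedure and collect at room temperature. Afterward I will do the ordinary checks, using electron microscopy for fiber shape and crossed polarizers for alignment. I can book the spinner as it stands.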